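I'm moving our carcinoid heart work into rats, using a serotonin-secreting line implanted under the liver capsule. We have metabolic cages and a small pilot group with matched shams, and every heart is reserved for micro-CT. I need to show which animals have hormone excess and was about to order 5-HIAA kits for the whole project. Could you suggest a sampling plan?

Hold that order until you have piloted serotonin alongside 5-HIAA. In mice, the metabolite can look normal despite remodeled right valves, while urinary serotonin reveals the excess. Mouse findings are inconsistent and may not transfer to rats, so let your pilot decide.

Collect individual urine over the last 24 hours and freeze it. Measure unconjugated serotonin and 5-HIAA chromatographically, along with creatinine. Express each as ln(analyte/creatinine). Adopt whichever better separates implanted rats from shams and follows right valve volume. Flat 5-HIAA alone does not show that an implant failed.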